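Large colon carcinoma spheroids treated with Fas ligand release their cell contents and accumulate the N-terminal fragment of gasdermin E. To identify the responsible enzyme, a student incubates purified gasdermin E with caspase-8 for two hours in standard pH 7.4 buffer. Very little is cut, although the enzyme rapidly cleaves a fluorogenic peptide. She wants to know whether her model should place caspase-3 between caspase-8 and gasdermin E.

**1. Does the weak cleavage show that caspase-8 acts indirectly?**

It does not, because cells inside spheroids can acidify. Caspase-8 cuts gasdermin E poorly in standard buffer but markedly better at pH 6.5. The peptide control shows only that the enzyme is active.

**2. What should she run before adding more enzyme?**

She should incubate 2 µM substrate with and without 100 nM caspase-8 at pH 7.4, 7.0 and 6.5, at 37 °C. Samples from 0, 30 and 120 minutes go on one gel to compare the fraction cleaved. At pH 6.5, a caspase inhibitor and the D270A substrate should each eliminate the fragment.

**3. Can fragment size identify the enzyme in the spheroids?**

It cannot, since both caspases cut at Asp270. She should measure intracellular pH during Fas ligand treatment, match her buffer to it and deplete each caspase separately. Cleavage that needs caspase-8 but survives caspase-3 loss would support a bypass. This appears to happen in acidified cells, but the evidence is slim enough that she needs her own test.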